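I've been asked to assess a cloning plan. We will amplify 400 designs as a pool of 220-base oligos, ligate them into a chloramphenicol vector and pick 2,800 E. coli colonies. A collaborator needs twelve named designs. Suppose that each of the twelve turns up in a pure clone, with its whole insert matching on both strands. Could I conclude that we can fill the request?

I'm judging a mixture after a recovery step, and such steps can make common members scarce. Cloning can do that even to balanced, equal-length oligo pools, which is why amplicon frequencies can overpredict how many designs picking will find.

To mislead me, though, the distortion needs a claim about proportions, absence or future picks. Mine would concern twelve clones already in hand and read individually. The pool might be badly skewed, but that can't change their sequences.

So yes, that result would settle it. I'll grow those twelve clones, make glycerol stocks and minipreps as usual, and send the plasmids with their sequence records.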